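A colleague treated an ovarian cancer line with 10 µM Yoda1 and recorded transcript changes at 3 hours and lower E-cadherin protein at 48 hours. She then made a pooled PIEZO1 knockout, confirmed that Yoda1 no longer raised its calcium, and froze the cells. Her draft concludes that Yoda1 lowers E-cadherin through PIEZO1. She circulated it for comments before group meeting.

This conclusion could credit the channel with a protein change that partly happens without it. The knockout was tested for minutes, while the compound had two days to act on E-cadherin. PIEZO1 loss commonly eliminates even four-day effects, but weakened early transcription can coexist with a lingering protein response. Published experience is mixed, so she should settle the matter in her own line.

She should thaw the pool and repeat both assays beside scrambled-guide cells, using a dose range, matched vehicles and at least three independent repeats. Genotyping, calcium checks at each passage up to the highest dose, and intact ATP and EGF responses will make the comparison interpretable.

Each endpoint then gets its own ratio of log(treated/vehicle) in knockout to log(treated/vehicle) in control, with uncertainty and a genotype-by-treatment test matched by repeat. A ratio near zero, with a strong control response and agreement from siRNA, supports her sentence. An intermediate ratio supports only partial dependence. She should leave any remainder unassigned until validated null clones distinguish off-target activity from functional cells in the pool.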